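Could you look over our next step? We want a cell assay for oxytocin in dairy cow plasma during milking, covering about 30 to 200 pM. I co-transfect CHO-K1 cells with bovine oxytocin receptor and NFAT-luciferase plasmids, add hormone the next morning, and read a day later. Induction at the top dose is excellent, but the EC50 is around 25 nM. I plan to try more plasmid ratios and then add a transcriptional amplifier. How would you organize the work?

Hold the amplifier until you have integrated the receptor and remeasured. Transient co-transfection can make a sensor look over a hundredfold less sensitive, probably because cells receive very unequal plasmid numbers. Changing ratios moves average expression but leaves that spread, and strong maximal induction says little about sensitivity.

1. Put the constitutively expressed receptor in a selectable Sleeping Beauty transposon. Preferably, put the reporter in another with a different marker.
2. Transfect 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. These are HEK-293T conditions and may need adjusting.
3. Select for about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin as your markers require. Confirm that untransfected CHO-K1 cells die.
4. Assay the uncloned pool, where most of any gain should already show. Transfect the reporter if it is not integrated. Apply vehicle and 1 pM to 10 µM oxytocin in triplicate for about 24 hours. Include transiently co-transfected and receptor-free cells with identical reporter, medium and timing.
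5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. Confirm both plateaus and compare log EC50 across independent runs.
6. Check that 30 to 200 pM gives graded signals above the vehicle mean plus three standard deviations.
7. If performance is marginal or you want a permanent line, sort single cells and screen a few dozen clones. Amplify only if stable cells still fall short.
8. Verify the final line with an oxytocin receptor antagonist, in bovine plasma, and across passages.

Evidence for the size of the shift is limited to one receptor in one cell line, so don't divide your EC50 by an assumed factor. Step 4 will show what happens in your cells.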